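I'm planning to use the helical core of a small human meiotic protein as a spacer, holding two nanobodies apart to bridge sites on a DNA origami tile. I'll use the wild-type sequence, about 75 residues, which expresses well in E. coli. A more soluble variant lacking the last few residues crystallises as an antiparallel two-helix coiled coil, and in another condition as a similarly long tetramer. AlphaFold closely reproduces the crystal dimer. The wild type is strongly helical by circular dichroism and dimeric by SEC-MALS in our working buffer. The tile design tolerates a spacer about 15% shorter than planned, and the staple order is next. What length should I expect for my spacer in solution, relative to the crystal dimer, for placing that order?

Seventy-five residues of continuous helix would span about 11 nm, so the crystal dimer offers a tempting ruler. But it belongs to a shortened variant, and I need to know whether the wild type keeps that shape in solution.

The tetramer worries me little. Crystallisation concentrations favour higher assemblies, and SEC-MALS shows a dimer in the working buffer. At much lower concentrations the dimer could dissociate, although binding neighbouring sites on a tile should help hold it together. Neither consideration tells me its length.

Removing a few residues from a plain rod should shorten it by a nanometre or so at most. Yet this deletion also improves solubility, which suggests that the tip is hydrophobic and has something to pack against. In a very long coiled coil, the extensive interface would probably overwhelm that preference. With only 75 residues, a few strong contacts could pay for a turn and fold each chain back, giving a compact four-helix dimer. Restoring residues would then make the molecule shorter. The crystal tetramer hints that these helices can pack in fours, which two hairpins could also achieve.

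Does anything measured on the wild type exclude that? A folded-back dimer has the same mass and nearly the same helicity, so MALS and circular dichroism fit both shapes. AlphaFold may have learned the deposited structure, and readily draws such sequences as long helices, so its agreement adds little. Frayed ends would probably fit within the 15% tolerance, but folding back would roughly halve the span.

I therefore expect a compact spacer about 60% as long as the crystal dimer, roughly 6 to 7 nm, which is outside the tile's tolerance. That is an inference, and I consider it only somewhat more likely than the rod. I would draft the layout at that length and hold the staple order for one SEC-SAXS measurement of the wild type in working buffer, using its maximum dimension to settle the spacing.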